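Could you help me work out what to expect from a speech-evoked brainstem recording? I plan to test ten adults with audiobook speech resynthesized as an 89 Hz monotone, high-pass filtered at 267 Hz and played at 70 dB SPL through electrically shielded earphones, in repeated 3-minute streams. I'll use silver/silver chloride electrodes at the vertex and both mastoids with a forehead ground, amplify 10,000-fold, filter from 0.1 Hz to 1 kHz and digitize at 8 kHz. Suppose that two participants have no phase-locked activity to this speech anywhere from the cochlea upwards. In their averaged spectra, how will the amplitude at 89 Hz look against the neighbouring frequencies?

Let's start with what the electrodes respond to: any voltage between vertex and mastoid, whatever its source. Averaging preserves what repeats in step with the stimulus and shrinks the rest. With phase-locked activity absent from the cochlea upwards, we have lost both the neural response and the cochlear microphonic, so we need to ask what else could repeat at 89 Hz.

The obvious candidate is electrical leakage from the earphones, which would be perfectly stimulus-locked. But leakage is essentially a linear copy of the drive signal, and our high-pass filter sits at the third harmonic, leaving very little at 89 Hz to copy. Any surviving pickup should appear at 267 Hz and higher harmonics, and the shielding reduces that too.

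We should also consider that the remaining harmonics beat at 89 Hz, so a nonlinearity in the earphone, electrodes or amplifier could recreate the fundamental. That would need substantial distortion or enough pickup to be rectified. At 70 dB SPL, with shielded earphones and an amplifier in its linear range, we would have a small distortion of an already small signal, very probably below the noise. Acoustic distortion alone would give no response in these two people.

What remains is background EEG, muscle activity and electronic noise. None of these favours 89 Hz, and neither 50 nor 60 Hz mains has a harmonic there.

So in those two participants we should see no distinct peak at 89 Hz. Its amplitude will be above zero but comparable to the neighbouring bins, giving a ratio of about one, with chance scatter in either direction. As we average more streams in the time domain, that bin and its neighbours will fall together, roughly with the square root of the number of streams.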